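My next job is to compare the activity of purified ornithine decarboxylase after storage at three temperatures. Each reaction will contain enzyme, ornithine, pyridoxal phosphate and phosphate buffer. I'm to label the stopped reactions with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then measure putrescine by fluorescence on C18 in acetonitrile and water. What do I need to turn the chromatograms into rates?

I need to decide which area represents the product. With this label and separation, histamine would need special handling, because it gives three widely spaced peaks of the same doubly labelled mass. For that analyte I would locate all three, separate the last from cadaverine and begin by adding their areas.

These reactions contain a purified enzyme turning ornithine into putrescine, and nothing in them supplies histamine. Fully labelled putrescine gives one peak, so ordinary integration is right.

I'll run putrescine alone to fix its retention time, using excitation at 350 nm and emission at 486 nm. A reagent blank and a reaction without enzyme will show whether the label or substrate contributes anything at that position. Then I'll prepare calibrants in stopped assay mixture, covering the expected product range.

For each storage temperature, I'll sample several reaction times and keep to the interval where product rises linearly. I'll integrate the single putrescine peak, convert its area to an amount, and report the slope against time per milligram of enzyme.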